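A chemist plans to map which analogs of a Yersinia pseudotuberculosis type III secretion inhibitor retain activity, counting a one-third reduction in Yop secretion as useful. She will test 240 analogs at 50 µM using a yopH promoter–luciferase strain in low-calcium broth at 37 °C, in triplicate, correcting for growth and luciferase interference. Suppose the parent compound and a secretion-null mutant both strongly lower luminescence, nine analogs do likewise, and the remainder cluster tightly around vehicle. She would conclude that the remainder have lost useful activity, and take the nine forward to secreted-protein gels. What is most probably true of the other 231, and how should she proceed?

Growth and luciferase interference are corrected for, and tight triplicates make noise an unlikely explanation for the negatives. What I need to know is whether normal light means normal secretion.

The yopH promoter reports secretion indirectly. In low calcium, the apparatus exports negative regulators, including LcrQ, and their depletion releases yop transcription. Block export completely and they accumulate, which explains the dark null mutant. But a cell secreting at two thirds of its normal rate might still export enough regulator to keep the promoter fully on. If vehicle wells sit on that plateau, they would look just like wells containing a useful partial inhibitor.

Do her controls exclude this? The mutant represents total loss, and the parent also gives a strong response. Both show that the assay detects a severe block, while neither tests the modest one she cares about. The distribution makes me more suspicious. Among 240 related compounds I would expect some intermediate potencies, yet she has nine strong hits and nothing between them and vehicle. Very unforgiving structural requirements could do that, but a threshold in the reporter explains it naturally. Running gels on only the nine could never distinguish those readings.

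So the 231 most probably lack strong activity at 50 µM, and many may be truly inactive, but I think it more likely than not that some still reduce secretion by a third or more. Calling them all inactive would risk drawing false cliffs into her map.

She should advance the nine and leave the rest unclassified while she titrates the parent, measuring light and secreted Yops from the same cultures. Unless a one-third fall in secretion clearly dims the reporter, she should rescreen the 231 by quantifying secreted protein directly, normalized to cell density.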